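When does weak binding stop being negligible? Today's reading concerned an enzyme assay whose dye glows while held inside a ring-shaped host. The routine solvent DMSO has little affinity for the host, but at half a percent it displaces most of the dye through sheer numbers. So I should judge additives by amount as well as affinity.

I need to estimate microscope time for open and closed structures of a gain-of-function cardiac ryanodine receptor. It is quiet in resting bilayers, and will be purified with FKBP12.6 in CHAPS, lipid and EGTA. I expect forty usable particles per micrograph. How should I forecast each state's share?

Here again a supporting ingredient vastly outnumbers the molecule being watched, so faint interactions could redistribute its states. For DMSO read CHAPS, and for host occupancy read gating. A forecast that ignored this might leave me short of closed particles.

A sensitized skeletal receptor can be mainly open in such conditions, probably because of the detergent, although it is closed in bilayers and wild type is closed on grids. For the cardiac isoform, that is only a suspicion. I'll compare mutant and wild type under gentle stimulation, starting from 2 mM ATP at 40 nM free calcium and adjusting as needed. A much stronger mutant response would warn of an open majority. Identically prepared pilot grids of both should establish the actual trend, and I'll then divide the particles required by forty times the rarer state's fraction to get the number of micrographs.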